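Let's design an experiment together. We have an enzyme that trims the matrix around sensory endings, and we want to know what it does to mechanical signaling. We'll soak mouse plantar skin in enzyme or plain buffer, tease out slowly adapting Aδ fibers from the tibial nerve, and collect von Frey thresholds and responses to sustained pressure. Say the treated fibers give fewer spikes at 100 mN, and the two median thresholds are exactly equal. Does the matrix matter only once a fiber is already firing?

You can't tell yet. In this preparation, a treatment can lower firing and leave the filament medians identical. But think about what is in a von Frey kit. It holds a handful of fixed forces, so you are sorting fibers into bins, much as shoe sizes sort feet. Two groups can differ and still share a middle bin. A large P value won't rescue you, because failing to find a difference doesn't establish equivalence. I'm arguing from how the tool works and from a small body of mouse recordings, rather than from a side-by-side trial.

So here is what you do. Put a flat, round probe, 0.8 mm across, on the receptive field. Under feedback control, take it steadily from zero to 100 mN in ten seconds. The force at the first spike is your threshold. This ramp detects threshold increases in exactly these fibers. Keep your sustained steps for counting spikes.

Now put a confidence interval on enzyme minus buffer, and compare it with the smallest shift you decided beforehand would matter. Report the lost firing, and call threshold unresolved until that interval excludes such a shift.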